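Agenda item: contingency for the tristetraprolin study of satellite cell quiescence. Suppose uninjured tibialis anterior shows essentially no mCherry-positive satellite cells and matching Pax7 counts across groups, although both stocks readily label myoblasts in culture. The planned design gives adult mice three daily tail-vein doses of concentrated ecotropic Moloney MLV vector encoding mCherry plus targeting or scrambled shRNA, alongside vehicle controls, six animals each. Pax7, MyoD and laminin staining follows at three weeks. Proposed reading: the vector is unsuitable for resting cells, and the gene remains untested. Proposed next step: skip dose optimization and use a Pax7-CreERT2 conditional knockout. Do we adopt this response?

Moloney MLV delivers the shRNA, but it also selects which cells receive it, because it needs the nuclear envelope to break down at mitosis before it can integrate. Cultured myoblasts divide readily, whereas satellite cells in uninjured adult muscle rarely do. Three daily doses of a short-lived vector would catch very few in division, and those would already have left the state under study. Labeling in culture rules out dead stocks or a broken reporter, and the ecotropic envelope is appropriate for mice.

The tail vein adds another obstacle, since it exposes particles to clearance by liver and spleen and leaves them to cross both endothelium and basal lamina. Poor access or promoter silencing could contribute to the missing signal, but fixing either would leave the mitotic requirement intact, as would raising the dose. Injuring the muscle would permit transduction by ending quiescence, which defeats the purpose. With essentially no labeled cells, matching Pax7 counts say nothing about tristetraprolin.

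The replacement avoids this problem because tamoxifen reaches muscle and Cre recombines DNA without division. Its components do have other effects. Tamoxifen acts on estrogen receptors, Cre activity can stress cells, and some Pax7 driver alleles disrupt one copy of the gene used to count satellite cells. Any of these could shift the baseline, but one matched control group covers all three. Recombination can also be incomplete, leaving a risk of another uninformative negative. The systemic inflammation caused by losing tristetraprolin throughout the body is much less of a concern, since this driver spares macrophages.

Adopt the response: record the gene as untested, skip dose optimization and move to the conditional knockout. Use tamoxifen-treated mice carrying the same driver without the floxed alleles as controls, and confirm deletion in sorted satellite cells. If deletion is efficient, interpret the staining as a test of the gene; if it is poor, adjust induction before drawing conclusions.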